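It is easy to read a dish of fluorescent cells as a fully successful transfection. Yet when three or more plasmids go in together, many cells showing one fail to express the rest, for unknown reasons. Counting them all understates what complete cells produce. A marker certifies only itself.

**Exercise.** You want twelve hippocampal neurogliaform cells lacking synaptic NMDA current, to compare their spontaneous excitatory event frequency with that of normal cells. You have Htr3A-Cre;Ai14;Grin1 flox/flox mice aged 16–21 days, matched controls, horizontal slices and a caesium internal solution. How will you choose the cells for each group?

**Solution.** Choosing by tdTomato would repeat the transfection mistake, with receptor loss as the unverified second event. Functional cells would enter the knockout group and shrink any frequency difference.

With this driver, only about a quarter of red cells are null, and half retain NMDA/AMPA ratios above 1, no better than at days 6–11. Nkx2.1-Cre gives nearly complete loss with the same allele, so every driver requires its own calibration.

Here the second marker must be physiological. Budget about 48 recordings, revising after a pilot. With GABA receptors blocked, collect spontaneous events and evoked AMPA current at −70 mV, then block AMPA receptors and measure NMDA current at +50 mV. Take cells with none as nulls, and keep intermediate cells separate. Use those with ratios above the control minimum, about 1, as within-slice controls.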